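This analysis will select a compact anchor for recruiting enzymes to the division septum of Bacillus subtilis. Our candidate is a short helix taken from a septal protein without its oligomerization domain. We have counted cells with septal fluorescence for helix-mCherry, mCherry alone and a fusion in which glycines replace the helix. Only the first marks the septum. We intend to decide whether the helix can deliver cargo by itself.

The helix has lost its oligomerization domain, and its only tested cargo is mCherry, which appears to self-associate weakly. That cargo could be supplying the lost pairing, which neither control detects. Since direct evidence comes from another species, we will check here. We will repeat the counts at similar protein concentrations with three otherwise identical superfolder GFP fusions: monomeric V206R, dimerizing V206A and dimerizing N149Y. Each free tag must be diffuse. The anchor passes if V206R reaches the septum. If only the other two do, we will call it sufficient when dimerized.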